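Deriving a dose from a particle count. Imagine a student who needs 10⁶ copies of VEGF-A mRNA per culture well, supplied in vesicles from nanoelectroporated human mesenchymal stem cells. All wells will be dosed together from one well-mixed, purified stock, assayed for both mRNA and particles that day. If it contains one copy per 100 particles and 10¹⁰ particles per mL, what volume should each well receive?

Divide the required copies by the stock's copies per millilitre. A volume V at particle concentration C and average loading L contains V × C × L copies, so V = copies/(C × L).

Counts mislead when choosing a harvest time, because these cells' vesicle mRNA peaks around 8 h and falls while release is still rising. Here, every dose comes from one finished pool whose loading is measured directly, so L is the same whenever its vesicles were secreted. Thus V = 10⁶/(10¹⁰ × 0.01) = 0.01 mL. Add 10 µL per well.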